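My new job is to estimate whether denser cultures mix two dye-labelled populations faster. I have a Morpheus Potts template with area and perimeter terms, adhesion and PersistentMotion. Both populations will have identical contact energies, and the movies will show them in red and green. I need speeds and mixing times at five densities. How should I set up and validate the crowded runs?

Sorting by differential adhesion would be the usual fear, but identical contact energies remove it.

What bothers me is measuring transport when nothing obliges the travelling units to stay whole. Anything that can disassemble can get through barriers that should hold it, and this matters most where barriers are commonest.

My units are sets of pixels, which can separate under propulsion. Fragments crossing neighbours would register as fast migration and good mixing, and two colours would conceal much of it. I might wrongly recommend dense seeding. A speed-up with density in this kind of model can reverse once cells must stay connected, probably because those crossings stop.

I'll therefore give each cell its own colour for validation and count its connected components at every density. Next I'll duplicate the series with just ConnectivityConstraint added, checking that single cells still travel realistically and recalibrating otherwise. Any gain in speed that disappears along with the fragments is an artefact, and my mixing times will come from intact cells.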